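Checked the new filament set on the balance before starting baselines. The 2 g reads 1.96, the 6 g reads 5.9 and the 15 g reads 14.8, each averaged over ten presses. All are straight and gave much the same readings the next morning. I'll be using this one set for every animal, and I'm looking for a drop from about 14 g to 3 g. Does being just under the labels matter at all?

No, it doesn't matter. Your filaments are only 1 to 2% under their labels, which is very good agreement and negligible beside a drop of nearly 80%. Using one set also means every animal gets the same tiny offset, so go ahead with the labelled values.

- Record today's readings with the room temperature and humidity, since both affect nylon's stiffness.
- Recheck at the end of the study, or sooner if a hair gets kinked. I'd replace any that stays bent or drifts by more than about 10%.
- If 15 g is your cutoff, decide now how to score rats that don't respond to it, as some won't with baselines around 14 g. Assigning them 15 g is the usual convention.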